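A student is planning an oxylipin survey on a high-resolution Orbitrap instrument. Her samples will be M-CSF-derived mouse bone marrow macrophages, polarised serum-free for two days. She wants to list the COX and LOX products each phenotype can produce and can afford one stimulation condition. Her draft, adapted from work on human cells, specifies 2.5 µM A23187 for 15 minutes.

**What would a list made this way get wrong?**

It could score products as absent merely because brief ionophore treatment stimulates these mouse cells weakly.

**What should she use instead?**

She should apply 1% v/v sterile-filtered Staphylococcus aureus-conditioned medium for 3 hours at 37 °C in PBS containing 1 mM calcium chloride. This tends to yield considerably more COX and 5-, 12- and 15-LOX products.

**Is that advantage guaranteed?**

No. Findings differ between laboratories, and the longer incubation may contribute. She should verify that each class rises above an uninoculated-broth control.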